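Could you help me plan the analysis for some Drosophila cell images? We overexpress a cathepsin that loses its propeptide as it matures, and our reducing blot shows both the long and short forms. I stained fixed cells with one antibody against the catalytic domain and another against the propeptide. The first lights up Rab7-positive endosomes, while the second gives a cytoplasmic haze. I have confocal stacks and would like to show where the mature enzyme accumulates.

Before calling those endosomes a store of mature enzyme, find out whether you get the same picture in cells that have only the long form. Your blot unfolds the protein and exposes its epitopes. In a fixed endosome, folding or a binding partner could cover the propeptide, so intact precursor would stain just like mature enzyme. That could explain your entire pattern.

1. Screen parental and mock-transfected cells on a reducing blot for a line with clear precursor and no detectable short form. This choice matters most. Inhibitor-treated cells qualify only if they pass the same blot, because cleavage may continue.
2. Stain that line and your overexpressing line with both antibodies and the Rab7 marker, keeping fixation and imaging identical. Use at least three independent cultures of each.
3. Sum each z-stack and outline each cell's cytoplasm, leaving out the nucleus. Score how punctate each stain is as 100 × standard deviation / mean pixel intensity.
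4. In the original three-dimensional stacks, calculate Pearson's correlation between each cathepsin stain and Rab7.
5. Using culture means, compare the gap between antibodies across the lines for both measures. A gap that persists without the short form cannot identify mature enzyme. One that appears only with cleavage supports your interpretation.
6. Confirm any assignment by blotting isolated endosomes or staining with a validated antibody against the cleaved end.

Check specificity in knockout cells too, and make sure both antibodies recognize the native and introduced proteins. The evidence for this problem comes from another enzyme in one cell background, where masking was inferred, and a blot can miss a little cleaved protein. Your control tests whether the concern applies here.

If it shows the mismatch, or you cannot find a suitable line, write that the endosomes contain cathepsin without an accessible propeptide epitope, which may be mature enzyme, masked precursor, or both.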